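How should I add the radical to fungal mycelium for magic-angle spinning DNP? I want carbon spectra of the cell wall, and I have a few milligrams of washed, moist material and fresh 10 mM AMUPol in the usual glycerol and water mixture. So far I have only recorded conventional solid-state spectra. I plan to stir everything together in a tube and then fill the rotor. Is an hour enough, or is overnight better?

Grind it instead. Stirring intact mycelium can give no enhancement however long you continue, probably because the radical stays too far from the tightly packed wall polymers. Work about 5 mg in 50 µL of your solution with a mortar and pestle for 10–15 minutes. Roughly 30-fold enhancement is a reasonable target, which cuts averaging time about 900-fold. Evidence across fungi is thin, so check your own microwave on/off intensity ratio at the wall's 99–105 ppm peaks. If glycerol is enhanced but those peaks are not, grind again.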